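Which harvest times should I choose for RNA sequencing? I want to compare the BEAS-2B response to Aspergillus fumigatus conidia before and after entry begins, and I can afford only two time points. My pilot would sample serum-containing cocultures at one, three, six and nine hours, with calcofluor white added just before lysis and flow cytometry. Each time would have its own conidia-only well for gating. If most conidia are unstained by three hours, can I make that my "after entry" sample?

No. You would risk sequencing a response to surface contact and describing it as a response to entry. In this system, most conidia fall in the calcofluor-negative gate at three hours even though confocal imaging shows no uptake then. Most are negative at six to nine hours too, when only a small minority of cell-associated conidia are inside.

Having a gating well for each time doesn't protect you. Those wells reproduce the medium and the incubation but lack the epithelium, and external conidia in coculture stain more weakly than conidia kept alone. Shielding by adhesion or partial engulfment is one possible reason, though you don't need to settle the cause to choose your harvests.

I would run the pilot this way:

1. Label the whole conidial suspension with calcofluor, then add it to cells grown on an imaging surface, with separate cultures for each time. The dye now marks where conidia are. Note this step in your methods, because whether it changes uptake hasn't been established.
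2. At each time, wash and fix the cells.
3. Apply fluorescent wheat germ agglutinin at 5 µg/mL for 30 minutes to show the host membranes.
4. Record confocal z-stacks covering the full depth of the cells. Single sections can make attached conidia appear internal.
5. Score a conidium as taken up only if it is within the cell boundary in all three dimensions.
6. Calculate 100 times the internal count divided by the total cell-associated count. Don't divide by what you added, because many conidia wash off.

Expect the later cultures to contain a mixture, with most cell-associated conidia still on the surface, and describe that sample accordingly. Spend your sequencing budget on one time when the stacks show attachment without entry and one when they show conidia inside cells.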